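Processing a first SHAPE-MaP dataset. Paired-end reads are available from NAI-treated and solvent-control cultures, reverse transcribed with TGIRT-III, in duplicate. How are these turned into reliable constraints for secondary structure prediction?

Use ShapeMapper 2 to calculate reactivities, then supply them to RNAstructure as soft restraints. Keep the replicates separate until you know they agree.

- Prepare a FASTA of your target transcripts. For amplicons, put primer sites in lowercase and use --amplicon, because primer-derived bases otherwise look unreactive and get modeled as paired.
- Run each NAI sample as --modified and its solvent control as --untreated. ShapeMapper merges pairs, aligns, counts mutations, subtracts background and normalizes. A denatured control is optional.
- Keep the default minimum depth of 5,000 and maximum background of 5%. Treated mutation rates should clearly exceed the control, with most normalized values between 0 and about 2. Missing positions must stay at -999, since zero counts as evidence for pairing.
- Compare treated minus control rates for each of the four bases. With NAI and TGIRT-III, A may respond least, making unpaired As look paired.
- Compare the replicate profiles. A correlation around 0.9 is good, while below about 0.8 deserves a look at depth and modification level. If they agree, pool the reads and rerun.
- Give the .shape file to Fold, starting with a slope of 1.8 and intercept of -0.6 kcal/mol. Run partition with the same data for pairing probabilities. For long RNAs, use SuperFold with a maximum pairing distance of about 600 nt.

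Before trusting a new structure, process a known one, such as an rRNA, if your reads include it. The default parameters were fitted to 1M7 data, but loops should still be clearly more reactive than helices. If exposed loop As are weak yet exceed paired As, try normalizing each base separately. If the two are indistinguishable, set As to -999. Keep either correction only if it improves agreement with the known structure. If the signal is weak overall, try leftover RNA with SuperScript II in manganese, since TGIRT-III can detect SHAPE adducts less efficiently.

RNA Framework is more convenient for transcriptome-wide libraries, and its rf-jackknife tool can tune the slope and intercept against your reference structure.

Put most trust in helices with pairing probabilities above about 0.9 that appear in both replicates. In cells, bound proteins also suppress reactivity, so a quiet stretch alone does not establish a helix.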